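When does a fading stain mean that its target has gone? Antibody 11G2 nearly stops staining the surface protease ADAM10 on dying T cells, although the protease grows more active. A newly exposed lipid probably draws the antibody's binding site against the membrane.

TUNEL, an enzymatic stain for DNA breaks, fades in mouse eggs recovering without microtubules, although damage persists. Their disorganised chromosomes probably keep the enzyme out. Both methods, I note, count only what they can reach.

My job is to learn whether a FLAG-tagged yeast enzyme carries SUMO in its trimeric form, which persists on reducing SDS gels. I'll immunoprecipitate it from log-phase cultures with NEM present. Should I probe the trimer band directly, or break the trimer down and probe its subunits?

Here too a probe must get into something compact, and whatever lies inside goes uncounted. Neighbouring subunits could obstruct my antibody, as the membrane may obstruct 11G2, and I'd wrongly call the trimer unmodified. For this enzyme that is only a suspicion, but I can test it without changing probes.

I'll break it down, because SDS-resistant oligomers can hide SUMO on a blot while other antibodies still bind. Keeping one portion of beads as the usual reference, I'll try the rest in reducing 2× SDS loading buffer at 95°C for 5, 15, 30 and 60 minutes. I'll take the mildest treatment that turns nearly all trimer into monomer, and look for new SUMO signal on a FLAG-positive band about 15–20 kDa above the monomer.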